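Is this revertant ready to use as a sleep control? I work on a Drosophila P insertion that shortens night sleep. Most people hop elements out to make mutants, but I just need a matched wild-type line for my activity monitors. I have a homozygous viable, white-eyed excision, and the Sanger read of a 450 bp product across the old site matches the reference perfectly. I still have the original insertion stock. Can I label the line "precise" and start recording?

Best answer: Labeling it now could make a mutant your wild-type baseline. A line with no P sequence left can carry an indel of a few bases 1–2 kb away, outside your read and invisible on an ordinary gel. Nobody knows how often, so check yours. Sequence overlapping products covering the entire gene, its promoter and at least 2 kb on either side of the site. Do likewise for the original stock, since the reference cannot distinguish new damage from old polymorphisms. Verify differences with a fresh PCR, and choose a revertant without new changes.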